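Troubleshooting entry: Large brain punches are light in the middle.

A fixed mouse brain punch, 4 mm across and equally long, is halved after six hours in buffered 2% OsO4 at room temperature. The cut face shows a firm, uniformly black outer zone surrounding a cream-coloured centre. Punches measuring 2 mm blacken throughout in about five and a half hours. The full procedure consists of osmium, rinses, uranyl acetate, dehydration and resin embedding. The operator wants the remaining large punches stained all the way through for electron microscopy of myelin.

Before extending a schedule, check which baths it contains. Longer times need special care when osmium is followed by a separate potassium ferrocyanide bath. That solution can take osmium back out, beginning at the surface, and very long exposure at room temperature can make tissue fall apart. Its duration must come from a validated protocol or from pilot samples examined at edge and core.

This procedure contains no ferrocyanide, so that concern does not apply. A black exterior around a light centre has its ordinary meaning, which is that osmium has not yet arrived.

Lengthen the incubation by the usual rule, t₂ = t₁(x₂/x₁)², in which t is time and x is the distance to the centre. Doubling that distance from 1 mm to 2 mm turns five and a half hours into about 22 hours. Use ample solution at the same concentration and temperature. Because the rule is approximate, halve one punch at the end to confirm that it is black throughout. Then rinse the others and continue as normal.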